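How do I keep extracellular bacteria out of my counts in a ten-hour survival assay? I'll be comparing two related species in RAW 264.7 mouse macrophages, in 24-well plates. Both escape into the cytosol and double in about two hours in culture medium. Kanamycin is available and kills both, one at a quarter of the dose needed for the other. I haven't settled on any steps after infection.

You need to kill on one side of a cell membrane while measuring life on the other. That separation gets less trustworthy with time, probably because pinocytosis brings the killing agent indoors, where it hurts susceptible organisms most. If you left kanamycin on throughout, you would risk overestimating clearance of both species and falsely ranking the sensitive one lower.

Turning the dose down is no guarantee. Even 20 µg/ml can distort the comparison over seven hours while barely killing in medium. Use a pulse instead.

Find the lowest dose that completely kills both species in your medium within two hours, which may be as high as 500 µg/ml. Infect for an hour at about one bacterium per cell, wash three times, and apply that dose for two hours. Wash three more times with 1 ml of warm drug-free medium, and lyse your baseline wells. Give the others 500 µl of complete medium without antibiotics, then wash and lyse at ten hours.

Plate supernatants after the kill washes, at intermediate times and just before harvest. Their CFU per well should be small compared with the lysate's. Otherwise, improve the kill and washes, change the medium periodically, or stop sooner.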